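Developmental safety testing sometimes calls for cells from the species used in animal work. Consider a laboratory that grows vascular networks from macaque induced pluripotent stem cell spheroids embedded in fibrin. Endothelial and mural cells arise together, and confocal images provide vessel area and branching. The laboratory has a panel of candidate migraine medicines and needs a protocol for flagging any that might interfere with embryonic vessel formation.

Test every candidate in two media, one with added VEGF and FGF2 and one without. In human spheroid cultures, these factors promote outward sprouting, while unsupplemented networks start within the spheroids and reach a similar size. Yet a drug can eliminate vessels in just one medium. Either medium alone can thus give false reassurance, and titrating VEGF may reveal no half-maximal dose to use as a compromise.

The evidence comes from few compounds in one line. Begin by checking that macaque networks form in both media and that supplements increase early sprouting. If basal cultures fail, substitute the lowest supplementation that supports them.

1. Prepare Advanced DMEM/F12 with GlutaMAX, 60 µg/mL ascorbic acid and 5 µg/mL aprotinin, which preserves the fibrin.
2. Embed about 10–30 small spheroids per 25 µL gel. Give 6 µM CHIR99021 on days 0–2, then withdraw it so that endothelium can differentiate.
3. On days 2–12, apply each candidate in basal medium and in medium containing 50 ng/mL VEGF plus 20 ng/mL FGF2. Feed every three days.
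4. Keep both media on one plate, each with vehicle wells. Pilot continued CHIR99021 as an inhibitor in both, and 20 µM DAPT as a control expected to abolish vessels only with supplements.
5. Image sprouts around day 6 and networks on days 12–14.
6. Record vessel area, branch count and mean branch length. Estimate diameter as area/(count × mean length). Score sheets, rounded cells and missing endothelium separately, because labeled cells do not always form vessels.
7. Express each effect relative to vehicle in the same medium, with thresholds set from that medium's control variability. Flag candidates that cross either threshold.
8. Before calling an effect medium-dependent, test the compound-by-medium interaction across independent differentiations.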